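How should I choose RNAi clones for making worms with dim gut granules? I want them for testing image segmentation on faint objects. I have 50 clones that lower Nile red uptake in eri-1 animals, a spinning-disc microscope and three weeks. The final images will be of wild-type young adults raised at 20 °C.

Notice that your candidates were picked under heightened sensitivity and will be used without it. A gentler or more localised disturbance can have a different outcome altogether, possibly because partial and severe loss act differently, or because different sites pull against each other.

Leaving eri-1 makes knockdown shallower and largely spares neurons. Many clones will dim less, and a few may brighten the granules considerably, so choosing by screen rank could put bright worms in your faint set.

Choose from a side-by-side retest of both strains at the same stage, including pgp-2 and glo-3, which lower the signal across backgrounds. Normalise to each strain's empty vector and test in both directions. List clones with clearly opposite effects separately from the merely weak, and repeat them. Before writing one off as a bad well, dilute it with empty-vector bacteria in eri-1. Brightening would implicate depth, and failing that, compare gut with neuronal knockdown. Build your image set from clones confirmed to dim wild type.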